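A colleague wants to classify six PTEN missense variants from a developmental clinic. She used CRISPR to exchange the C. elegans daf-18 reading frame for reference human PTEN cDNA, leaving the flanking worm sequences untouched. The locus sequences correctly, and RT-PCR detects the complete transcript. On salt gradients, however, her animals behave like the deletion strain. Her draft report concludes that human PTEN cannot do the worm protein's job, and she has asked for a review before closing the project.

The conclusion is premature. A correctly inserted, transcribed cDNA between the daf-18 promoter and 3′ UTR can look null even though one copy of human PTEN can substitute. I recommend rebuilding as follows.

1. Assemble the layout that supports rescue here: native promoter, GFP::T2A, in-frame PTEN with its stop codon, unc-54 3′ UTR, and a loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP. Copying all of it matters most. Too little protein is a plausible but unproven reason for the simpler design's failure, and the UTR's separate contribution is unknown.

2. Cut just after the start codon, using homology arms of roughly 500 bp flanking the worm reading frame. Keep the cassette, because expression begins on integration and the marker helps with crosses.

3. Make a matched null with the same guide and arms, omitting PTEN.

4. Assay the reference line, wild type and null on the same day. Form a gradient overnight from a 50 mM NaCl plug, then run 100–200 adults per plate for 40 minutes. Calculate (A−B)/(A+B), where A and B are the counts in the salt and control zones. Plates are the replicates. Partial rescue is usable if the gap from the null comfortably exceeds plate variation.

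5. If rescue still fails, overexpress the cDNA in the relevant tissue from an extrachromosomal array. Rescue there points to the knock-in's expression design, whatever sequencing and RT-PCR show.

6. Once the reference works, put the six variants into the identical layout and compare them with it. Include inactive PTEN-G129E, which should resemble the null if rescue depends on PTEN activity.

Support for this design comes from this gene alone, and it is unsuitable when native 3′ UTR regulation is essential or under study. For a human protein that cannot work with worm partners, edit conserved residues in the worm gene.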